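An outcome with two supports can survive losing either, which makes the lost one look idle.

The adhesion protein vinculin is clasped shut by two internal contacts. Weaken just one and it still won't form droplets with its partner talin, because the other holds. Droplets appear when both are disrupted.

Bacteria engineered to insert phosphoserine at a stop codon can give plenty of protein even when insertion fails. Without the termination factor, ordinary amino acids fill the gap, so yield conceals the missing phosphate. In neither case does the endpoint reveal which support is working.

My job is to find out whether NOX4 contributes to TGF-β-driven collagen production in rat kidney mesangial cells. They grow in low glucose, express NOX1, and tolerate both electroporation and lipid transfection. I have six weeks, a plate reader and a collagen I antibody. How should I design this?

Collagen alone, like protein yield, would conceal a substitute. NOX1 could be the second clasp, leading me to underrate NOX4. Unlike the bacterial substitute, it makes the same product, so I must separate the sources genetically.

In liver stellate cells, NOX4 knockout can erase the TGF-β-induced H₂O₂ rise while NOX1 sustains a higher baseline, its expression steady as the shared subunit p22phox climbs. Findings vary between labs, so here it's only a suspicion to check.

I'll compare H₂O₂ per mg protein per hour in control and knockout cells, with and without TGF-β, and blot p22phox. Then I'll add NOX1 siRNA to both genotypes. Redundancy should show as peroxide and collagen induction collapsing only with combined loss.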